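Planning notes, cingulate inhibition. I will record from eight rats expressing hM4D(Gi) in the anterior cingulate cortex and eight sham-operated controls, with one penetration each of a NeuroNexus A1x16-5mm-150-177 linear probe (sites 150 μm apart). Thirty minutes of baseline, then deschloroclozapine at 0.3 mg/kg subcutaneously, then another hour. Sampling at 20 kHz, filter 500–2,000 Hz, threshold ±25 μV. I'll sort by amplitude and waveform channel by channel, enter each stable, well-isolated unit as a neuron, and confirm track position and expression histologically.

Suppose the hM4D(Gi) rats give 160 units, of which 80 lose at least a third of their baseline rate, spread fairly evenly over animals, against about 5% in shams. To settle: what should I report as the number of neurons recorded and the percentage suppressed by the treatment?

Sorting channel by channel could count one neuron twice if its spikes reached neighbouring sites. The importance of this depends on spacing. Cortical spikes fade steeply with distance and are generally well isolated only within roughly 50 μm of the soma. With sites 150 μm apart, even a cell midway lies at least 75 μm from both. A large pyramidal cell might occasionally cross the 25 μV threshold on two sites, but would seldom form a well-isolated unit on each. The yield of 160 units from 128 sites, or 1.25 per site, is also unremarkable.

Duplicates would shift the percentage only if they were both common and concentrated in one response class. Even ten duplicates, all among suppressed cells, would give 70 of 150, or 47%, leaving the contrast with shams intact. Checking adjacent channels for near-simultaneous spikes would reveal any such pairs.

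The report should therefore state 160 neurons (well-isolated single units) from eight hM4D(Gi) rats, of which 80, or 50%, were suppressed by at least a third after deschloroclozapine, compared with about 5% in shams. The sham unit count should be given separately. The excess over shams is about 45 percentage points, and “suppressed” includes both direct inhibition and network effects.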